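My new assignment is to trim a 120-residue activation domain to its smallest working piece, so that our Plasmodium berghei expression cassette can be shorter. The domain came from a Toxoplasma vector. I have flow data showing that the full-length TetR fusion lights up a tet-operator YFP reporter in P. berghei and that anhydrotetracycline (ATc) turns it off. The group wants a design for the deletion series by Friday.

A deletion map assumes that there is activity to lose, and I have not established that. Bare TetR can give ATc-repressible expression in P. berghei. If that explains our YFP, every truncation could pass, and I would declare the shortest one a minimal activator. The domain's record in Toxoplasma cannot settle this.

The first construct must therefore delete the entire domain. I will compare that TetR-only line with the full fusion, both single-copy, sharing a locus, promoters and reporter. Shuffling the residues would not give a safe negative, since scrambles can activate.

After confirming comparable protein levels, I will measure schizonts with and without ATc, alongside wild type. Untreated means go into (fusion − wild type) / (TetR-only − wild type), or simply fusion minus TetR-only if the denominator approaches zero.

If the full fusion significantly exceeds TetR-only across independent experiments, I will score truncations by how much of that excess they retain, listing repression separately. If it does not, there is no detectable activity to map. Friday's design will start with that decision.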